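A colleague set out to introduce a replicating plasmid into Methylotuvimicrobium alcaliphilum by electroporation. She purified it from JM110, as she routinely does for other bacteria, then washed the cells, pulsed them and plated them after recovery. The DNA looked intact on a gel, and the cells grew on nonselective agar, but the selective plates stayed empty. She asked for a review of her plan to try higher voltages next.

She should change the E. coli host first. JM110 leaves Dam and Dcm sites unmethylated, which helps elsewhere but can prevent transformation of this species. BL21 is no remedy, because it also lacks Dcm. She should remake the plasmid in Dam⁺ Dcm⁺ DH10B or TOP10 and repeat her original pulse. Support for this advice is modest, so the old DNA belongs in a parallel cuvette. If her vector is IncP and still struggles, a recipient cured of the native plasmid may help, whereas merely switching to conjugation may not.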